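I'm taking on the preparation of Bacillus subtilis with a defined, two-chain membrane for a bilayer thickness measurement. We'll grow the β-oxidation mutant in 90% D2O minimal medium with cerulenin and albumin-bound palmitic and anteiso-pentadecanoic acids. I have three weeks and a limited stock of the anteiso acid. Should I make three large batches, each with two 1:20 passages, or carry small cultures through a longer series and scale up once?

The first option is attractive because it gives repeats, and one twentieth of one twentieth is only 0.25%. But it defines the product by its history, with no look at its contents. That sum follows the molecules that were there on the first day and assumes that no more ever arrive. If their source shuts down slowly or incompletely, the real remainder is larger, and repeating the procedure repeats the bias.

My source is the cells' own fatty acid synthesis, with only cerulenin holding it shut. I could get three consistent thicknesses and attribute them to a composition that I never achieved. For this organism and medium, the working figure for clearance and adaptation is five to eight passages, or about 22–35 doublings instead of nine. It isn't well established, and nobody has shown that leftover synthesis is responsible, but I can't rely on two.

I'll take the longer series, where small volumes will also spare the anteiso acid. Each culture will grow to an OD600 of 0.8–1.0 before transfer into medium with freshly prepared cerulenin. A twin without fatty acids will warn me, by growing, if the inhibitor fails. Every passage gets a methyl ester analysis by GC/MS, and I'll scale up only when iso-branched chains and anteiso-17:0 have vanished from the trace. Part of the final pellet will go for the same analysis.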